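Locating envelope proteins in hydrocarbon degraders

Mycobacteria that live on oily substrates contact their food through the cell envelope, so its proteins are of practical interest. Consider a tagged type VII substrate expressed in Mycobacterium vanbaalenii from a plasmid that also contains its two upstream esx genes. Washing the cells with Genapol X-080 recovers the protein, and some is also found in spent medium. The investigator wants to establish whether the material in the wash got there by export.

Remove both esx genes from the plasmid to make the negative control, leaving the promoter, substrate ribosome-binding site and tagged gene intact. This can eliminate both external signals, whereas a secretion motif mutation may clear the medium without weakening the detergent band. Immunoblot cells, medium, wash and extracted pellet from each strain, including lysis and endogenous surface markers. A valid control retains readily detectable cellular substrate, with none in wash or medium. Because the evidence for this preference is narrow, verify that pattern for every new protein.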